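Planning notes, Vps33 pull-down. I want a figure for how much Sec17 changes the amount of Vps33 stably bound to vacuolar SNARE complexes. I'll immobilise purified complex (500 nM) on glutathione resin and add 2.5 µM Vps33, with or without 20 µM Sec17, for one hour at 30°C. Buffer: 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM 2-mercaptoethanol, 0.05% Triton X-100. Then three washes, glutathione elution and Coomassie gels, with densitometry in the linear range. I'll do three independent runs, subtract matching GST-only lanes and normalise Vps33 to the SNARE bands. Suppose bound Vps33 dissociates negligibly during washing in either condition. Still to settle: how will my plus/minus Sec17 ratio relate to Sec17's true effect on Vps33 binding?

Let's follow Vps33 from tube to number. We start with a fivefold excess over complex, so one-to-one binding removes at most a fifth of it. The rest stays free, sticks to surfaces or aggregates.

Could Sec17 help merely by being extra protein? At about 33 kDa, 20 µM is roughly 0.7 mg/ml, whereas appreciable crowding needs tens of mg/ml or more. A carrier effect would require substantial losses without Sec17, which is unlikely with about 0.2 mg/ml Vps33 and Triton present. Our matching GST-only lanes account for ordinary resin sticking or aggregate carryover.

Next we wash. Free Vps33 leaves and, by our assumption, bound Vps33 stays in both conditions. Sec17 cannot dismantle the complexes without Sec18 and ATP. Glutathione then releases the tagged complex with its partners, and normalising to SNAREs corrects for lost beads or incomplete elution.

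On the gel, Vps33 runs near 79 kDa and its staining factor cancels in the ratio. Retained Sec17 could run near a smaller SNARE and inflate our denominator, but that only matters if we include an overlapping band. We can identify its position with a Sec17-only lane and use the same resolved SNARE band throughout.

Our plus/minus ratio should therefore match Sec17's true fold effect on stably bound Vps33, within measurement error, provided the minus-Sec17 band is measurably above background. It describes occupancy at these concentrations after one hour, which is what we wanted. A fold change in affinity would require a Vps33 titration.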